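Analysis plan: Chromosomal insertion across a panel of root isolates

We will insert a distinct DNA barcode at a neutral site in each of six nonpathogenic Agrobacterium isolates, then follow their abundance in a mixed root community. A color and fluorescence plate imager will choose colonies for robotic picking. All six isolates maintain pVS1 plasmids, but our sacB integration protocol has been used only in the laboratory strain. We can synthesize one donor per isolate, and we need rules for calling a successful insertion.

We will use replicating donors, because suicide vectors may give no crossovers in some isolates, a failure that neither robotic throughput nor stronger counterselection can repair. Markers will be chosen after plating untransformed cells.

Each border-free pVS1 donor will carry the barcode and an adjacent FRT-flanked spectinomycin resistance and sfGFP cassette between 1 kb arms. The backbone will carry sacB, eforRed and another resistance gene. Eight transformants per isolate will grow separately overnight without antibiotics before plating on M9 with spectinomycin and 10% sucrose.

Growth alone will never count as insertion, since free plasmid also confers resistance. The imager will classify red colonies as retaining backbone, and green colonies without red as candidates. Candidates must remain non-red after restreaking and pass PCR from outside both arms.

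An unstable Flp plasmid will then remove the cassette, leaving the barcode and one FRT scar. Final acceptance requires loss of green, a shorter amplicon, helper loss on replica plates and genome sequencing.

Because this design has little testing across strains, confirmed yields from our first plates will set picking depth.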